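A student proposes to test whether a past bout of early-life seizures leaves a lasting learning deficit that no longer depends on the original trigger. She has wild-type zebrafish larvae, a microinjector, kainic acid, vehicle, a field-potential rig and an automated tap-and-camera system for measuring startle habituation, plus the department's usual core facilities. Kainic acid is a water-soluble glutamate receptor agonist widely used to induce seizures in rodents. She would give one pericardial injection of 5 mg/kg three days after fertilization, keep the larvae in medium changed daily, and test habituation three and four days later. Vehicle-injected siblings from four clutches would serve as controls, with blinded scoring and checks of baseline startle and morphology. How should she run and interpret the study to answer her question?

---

Her claim needs the kainate to be gone when learning is tested, so I want to know where it goes. It enters beside the heart, circulates and reaches a brain whose barrier is still immature. At about 213 grams per mole, 5 mg/kg averages over 20 micromolar through the body, enough to activate its receptors.

Then how does it leave? A rodent clears much of a dose through mature kidneys. This larva has a simple, newly working pronephros and undeveloped gills, and kainate is charged, so it should cross skin poorly. I would not expect much metabolism either. Water solubility makes washout sound easy, but changing the medium removes only what has already escaped. I don't know the clearance rate, and there is a real risk that active drug remains three or four days later.

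If so, the larva being tapped is still being stimulated, and perhaps still seizing. Poor habituation would look just like a lasting deficit. Would her controls notice? Vehicle siblings cover injection injury, four clutches cover family effects, and baseline startle and morphology cover gross motor or developmental damage. All could look fine with kainate still present. Even abnormal field potentials could not distinguish acquired epilepsy from continuing exposure, and rescue by an antagonist would be ambiguous because it also blocks normal glutamate signalling.

I would therefore have her measure the drug first. The mass spectrometry core should assay pooled, rinsed larvae just after injection and daily through both test days, using heads at the later times and spiked control tissue to establish sensitivity well below active concentrations. She should also record field potentials in siblings, confirming seizures after injection and checking whether they continue at testing.

If kainate has cleared beforehand and recordings are quiet, impaired habituation would reasonably support a lasting deficit independent of the trigger, though direct excitotoxic injury could contribute. If seizures persist after clearance, they may themselves disrupt performance. If kainate remains, this design cannot answer her question, and she should switch to a brief bath exposure with verified washout before running the behavioural study.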